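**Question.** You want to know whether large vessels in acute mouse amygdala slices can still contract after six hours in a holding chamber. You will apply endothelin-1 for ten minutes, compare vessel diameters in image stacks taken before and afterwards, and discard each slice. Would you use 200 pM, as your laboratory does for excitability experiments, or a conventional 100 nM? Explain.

**Model answer.** A high dose applied to living tissue raises the possibility that general harm will be scored as a specific effect. For example, freshly dissected plant embryos can die on an auxin synthesis inhibitor, nobody knows why, and so seem developmentally blocked. In slices, nanomolar endothelin-1 constricts vessels, disrupts electrical recordings, probably by moving tissue, and abolishes spikes, imitating neuronal inhibition.

That confusion requires a conclusion drawn from firing. Here diameter is the only readout, and the slices are never reused. The neurons may well fall silent, but a vessel that narrows has still shown that it can contract.

At 200 pM, even healthy vessels should stay unchanged, so a negative result would mean nothing. I would use 100 nM, well within the constricting range, and measure as planned.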